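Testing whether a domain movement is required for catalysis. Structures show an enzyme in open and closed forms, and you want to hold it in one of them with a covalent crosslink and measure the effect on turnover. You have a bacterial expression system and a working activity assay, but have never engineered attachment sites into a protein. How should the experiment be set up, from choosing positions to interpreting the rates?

I would engineer a cysteine pair that can be bridged in only one conformation, then compare turnover with the link formed and broken. A disulfide is a good start because reducing it should restore activity.

1. Choose three or four pairs spanning the moving domains, using exposed, nonconserved residues away from the active site. Look for beta carbons about 4 to 5 Å apart in the target state and much farther apart in the other. Include pairs that trap each state if possible.
2. Replace exposed, nonessential native cysteines with serine or alanine. Make the double and single mutants by site-directed mutagenesis, and keep those with near-normal activity when fully reduced. Cysteines this close can form a disulfide spontaneously, and routine DTT may not keep it open, so check as in step 4 before discarding a slow mutant.
3. Reduce with 5 mM DTT for 30 minutes, then desalt the portion to be linked into thiol-free buffer at pH 7.5. Oxidize 1 to 5 µM protein with 50 µM copper phenanthroline for 15 to 30 minutes at room temperature, add EDTA and desalt. A ligand favoring the target state often helps.
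4. Block oxidized and reduced samples with N-ethylmaleimide, 10 mM in excess of all thiols, before adding SDS, and run a nonreducing gel. Internal links usually shift the monomer band, while links between molecules give dimers. Aim for over 90% linked monomer after oxidation, counting free thiols if there is no shift. If the reduced control is also linked, titrate fresh DTT from 10 to 150 mM and keep the lowest concentration that opens it in that control's assay.
5. Measure kcat and Km for reduced, oxidized and re-reduced protein, treating the parent and single mutants identically.

If disulfides form poorly, try the bismaleimide BMOE at about twofold excess on pairs roughly 7 to 10 Å apart. It tolerates imperfect geometry but is irreversible.

Activity that falls in proportion to crosslinking and returns with DTT, at more than one pair, supports a requirement for movement. Remember that 10% unlinked enzyme can explain 10% residual activity. Unchanged turnover with complete linking, against a verified unlinked control, suggests that the full movement is unnecessary. A closed enzyme may simply be unable to admit substrate or release product, so check binding and single turnover before concluding that the chemistry itself needs motion.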